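Whatever covers a binding site subtracts from the signal without removing any target. Amyloid fibrils grown with an amphipol polymer, for instance, can be plentiful under the electron microscope while scarcely lighting up their usual dye. Possibly the polymer blocks the grooves where the dye lodges.

Likewise, antibodies that grip purified C1r, an immune protein, can miss it in serum, where its partners probably enclose it. Removing calcium separates the partners and restores detection. Both assays make something abundant seem scarce.

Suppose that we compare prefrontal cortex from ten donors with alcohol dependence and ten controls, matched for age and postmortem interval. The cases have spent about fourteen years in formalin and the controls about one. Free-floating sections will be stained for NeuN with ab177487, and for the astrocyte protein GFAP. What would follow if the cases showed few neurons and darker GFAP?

These groups differ in a treatment that could alter access to the target. Cross-links may conceal NeuN as the partners seem to conceal C1r, so apparent degeneration could reflect storage. Here, though, even heat retrieval may not restore binding.

NeuN detection depends on the clone. Although ab177487 works at one year, it can fail from five, whereas ab104224 can work at twenty. Separately, GFAP can darken with fixation, which masking would not predict, while NeuN, Iba1 and Nissl fade. Laboratories disagree, especially about GFAP, so check each stain in control tissue spanning short and long fixation times. Infer no degeneration until you have restained with ab104224 at 1:5,000, using controls fixed for equally long.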